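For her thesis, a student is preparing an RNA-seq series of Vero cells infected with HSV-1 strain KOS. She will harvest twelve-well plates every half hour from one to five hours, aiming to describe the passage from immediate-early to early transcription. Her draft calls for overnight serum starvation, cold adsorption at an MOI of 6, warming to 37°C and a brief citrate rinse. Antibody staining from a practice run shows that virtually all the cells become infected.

**1. Will each harvest represent a single stage of infection?**

No. The formula 1 − exp(−MOI) predicts that about 99.8% of her cells are infected, but it does not tell her when they start transcribing. She should expect the middle half to start over roughly an hour, twice her sampling interval. Cold adsorption and citrate both act on entry, whereas much of the scatter appears to originate within the nucleus. Even simultaneous delivery of genomes to nuclei would leave most of it in place.

**2. How should she rewrite the protocol?**

The main change is to replace 37°C with 39°C, which draws onset times together while leaving the median about where it was. She should also use an MOI near 20, which reduces the head start of the earliest cells, though it does little to the spread of the middle half.

She should adsorb at 4°C for one hour, rock every 15 minutes, and wash once in cold PBS. The clock starts with rapid warming. In small chambers, this means adding one volume of ice-cold medium and, straight afterward, four volumes at 42°C. Her wells are larger, so she must measure what this achieves in a dummy well. Using a separate plate for each harvest lets the others stay at 39°C. She can drop the starvation and citrate, and should add a 39°C mock for every time point because heat changes host RNA levels.

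**3. How can she tell whether it helped, and what can she claim?**

She should film reporter infections at both temperatures, recording a few hundred nuclei per well at ten-minute intervals. For each nucleus, she fits a quadratic to the initial rise and takes its baseline crossing as onset. She then compares interquartile ranges and first-to-median intervals across replicate wells, remembering that one stray cell can distort the latter. The evidence leans on the heat-responsive CMV promoter, so she needs to check a native gene too. She cannot assume that late genes become more synchronous, and her conclusions will apply to high-dose infection at 39°C.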